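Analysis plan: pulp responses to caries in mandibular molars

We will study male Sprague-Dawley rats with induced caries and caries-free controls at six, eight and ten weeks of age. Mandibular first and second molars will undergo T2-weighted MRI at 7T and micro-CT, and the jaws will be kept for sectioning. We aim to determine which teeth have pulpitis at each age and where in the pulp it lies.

Scoring every bright pulp as diseased would misclassify nearly all our controls. Sound horns in these rats are almost always bright while lacking CD43- and CD68-positive cells, and horns under moderate caries look similar while containing some. Our primary rule is therefore that brightness limited to the horn will be reported as nondiagnostic and counted as neither positive nor negative.

1. Lesions will be staged on micro-CT without reference to MRI. Moderate lesions reach the middle third of dentin, deep lesions reach the inner third, and exposures open the pulp.

2. Carious teeth and sound teeth of the same age will be scanned identically, with a repetition time of 3500 ms, an echo time of 36 ms and 0.3 mm slices.

3. Readers will judge the extent of brightness against those controls. Under a deep unexposed lesion, brightness reaching well beyond the normal horn into the coronal pulp will be recorded as inflammation. Peak signal normalized to the deep masseter will not be used to distinguish unexposed lesions from sound teeth.

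4. Dark pulp around an exposure will never be scored as recovery, since it coincides with dense inflammatory cells. Inflammation continues past this zone, so its border will not be treated as the start of healthy pulp.

5. A root canal without signal will not be called diseased on that basis, because uninflamed canals can look the same.

6. Sections will be stained for CD43 and CD68 to detect early pulpitis and grade severity.

The MRI reading is a workable visual judgment, but it has no validated cutoff and its diagnostic accuracy is not established. We will tabulate it beside each tooth's histology so that agreement can be inspected. We will use MRI with micro-CT to locate inflammation under deep lesions and exposures, and base all conclusions about onset and severity on the sections.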